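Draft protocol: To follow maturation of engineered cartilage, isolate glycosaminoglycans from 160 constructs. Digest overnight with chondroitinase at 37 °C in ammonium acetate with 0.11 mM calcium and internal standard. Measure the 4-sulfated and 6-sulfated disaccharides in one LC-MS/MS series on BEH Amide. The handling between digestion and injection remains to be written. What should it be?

Comments: The reaction mixture feeds into a column that must behave consistently all series. Additives that have finished their job can still act there, even when dilute. Here calcium would pass an ultrafilter, and it probably explains the rapid resolution loss that one laboratory describes for this column. Isomer overlap could then be mistaken for changing sulfation as the cartilage matures.

Heat will stop the enzyme, but the column needs EDTA as well. Validate these steps for your extracts, and treat calibrators and blanks alike:

1. After digestion, add EDTA to 2.5 mM, confirming that this exceeds calcium plus magnesium.
2. Seal and heat at 95 °C for 10 minutes.
3. Centrifuge at about 3,400 × g for 5 minutes.
4. Filter through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene plates can release PEG-like polymers.
5. Combine with an equal volume of acetonitrile in glass inserts.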